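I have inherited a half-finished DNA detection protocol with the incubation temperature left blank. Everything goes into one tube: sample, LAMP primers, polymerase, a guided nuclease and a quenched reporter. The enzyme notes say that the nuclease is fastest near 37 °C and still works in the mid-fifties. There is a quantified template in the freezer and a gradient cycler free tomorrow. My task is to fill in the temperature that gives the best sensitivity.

Most people would scan 50–65 °C and take the strongest amplification. With this nuclease, that risks choosing a tube full of DNA and uncut reporter. Repeated cleavage makes even a gel-invisible amount of product detectable, so keeping the nuclease working matters more than yield.

I'll therefore put its stand-alone limit at the top and step down by twos, from 54 to 42 °C. Every setting gets the complete mixture with around 1,000 copies, plus a blank. Only reporter fluorescence over that blank counts.

The amplification reagents may themselves hinder cleavage. Using a constant dose of heat-inactivated amplicon, I'll add primers and polymerase separately and together, then titrate down anything inhibitory.

With the revised mixture, I'll challenge the cooler settings with dwindling template and select the most sensitive one that repeats reliably at a fixed reading time without false positives. For SfaTnpB with Bst 3.0, I'd anticipate 46–48 °C, but I can't assume that for another pair. Real extracts and near-relative DNA, checked by qPCR, will show whether cooling has cost specificity.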